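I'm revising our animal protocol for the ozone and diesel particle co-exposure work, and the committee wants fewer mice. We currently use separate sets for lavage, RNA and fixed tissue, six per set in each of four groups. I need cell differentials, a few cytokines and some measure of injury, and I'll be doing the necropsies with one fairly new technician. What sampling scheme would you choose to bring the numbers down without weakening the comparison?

I would take all three sample types from each mouse, which cuts 72 animals to 24 at six per group. If you can, request eight per group, 32 in total, because detecting an interaction between ozone and diesel takes more power than detecting either effect alone. Justify the number using your existing variances.

After exsanguination, cannulate the trachea and clamp the left main bronchus. Lavage the right lung with three washes of about 0.4 to 0.5 mL cold PBS. Use the first supernatant for cytokines, with total protein or albumin for injury, and pool the cells for counts and differentials. Tie off the right lung and snap-freeze its lobes, always using the same one for RNA. Then release the clamp and inflate the left lung with formalin at 20 to 25 cm of water, giving you unlavaged histology.

The RNA will underrepresent airspace cells, so save any leftover pellet. Cell totals will also be lower than your previous whole-lung values.

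If clamping proves unreliable, lavage the whole lung with 0.8 mL washes before dividing it. That is easier, but washes out alveolar exudate, so it suits studies where histology is only supportive.

Practise on surplus carcasses first. Do the cannulation and ties yourself while the technician handles samples, and balance all four groups across each necropsy day, keeping time since exposure constant.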